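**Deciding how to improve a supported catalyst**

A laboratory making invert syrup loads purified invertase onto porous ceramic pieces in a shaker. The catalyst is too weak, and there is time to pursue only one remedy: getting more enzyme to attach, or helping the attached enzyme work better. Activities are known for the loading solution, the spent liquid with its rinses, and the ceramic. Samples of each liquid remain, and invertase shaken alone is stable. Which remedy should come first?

The usual approach treats all activity missing from the liquid as attached enzyme. Its flaw is that agitation with a carrier can also inactivate enzyme that never attaches, even when enzyme shaken alone is stable. Binding then looks better than it is, and the bound enzyme looks worse, which can send the laboratory after the wrong remedy. Base the decision on a protein balance.

1. Determine total protein and activity in the loading solution (P₀, A₀) and in the spent liquid plus rinses (P₁, A₁). Blank the protein assay with buffer shaken with ceramic.
2. Look for precipitate, since it would count as attached protein.
3. Assay the rinsed ceramic under the same conditions to obtain its total activity, A_obs.
4. Compare a₀ = A₀/P₀ with a₁ = A₁/P₁. Binding alone leaves them equal, so a decline beyond replicate error indicates inactivation in the liquid.
5. Calculate **yield = (P₀ − P₁)/P₀**.
6. Calculate **effectiveness = A_obs/[(P₀ − P₁) × a₀]**.
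7. Report (A₀ − A₁)/A₀ only as an apparent yield.

Suppose half the activity leaves the liquid, and the ceramic displays a fifth of the starting activity. Yield appears to be 50% and effectiveness 40%, suggesting that the attached enzyme needs attention. If only a quarter of the protein has left, however, yield is 25% and effectiveness is 80%. The attached enzyme already works well, and the effort belongs in attaching more.

Where specific activity declines, test gentler agitation, but also compare activity per gram of ceramic. Vigorous mixing may produce the stronger catalyst despite the damage.

The distortion is greatest when little enzyme binds. It can be about twofold, but the evidence is narrow, so use step 4 to check each system. Denaturation at the solid–liquid interface is a suspected, unproven cause. The calculation also requires nearly pure enzyme, because selective binding from a crude extract can legitimately raise activity yield above protein yield.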